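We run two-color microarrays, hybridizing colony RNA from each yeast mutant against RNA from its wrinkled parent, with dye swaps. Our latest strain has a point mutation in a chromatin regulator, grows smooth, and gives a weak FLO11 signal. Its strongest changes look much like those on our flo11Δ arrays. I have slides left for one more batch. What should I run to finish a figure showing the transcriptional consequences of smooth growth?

Smooth growth can leave expression nearly unchanged, while removing FLO11 shifts many genes, among them its regulators TEC1 and MGA1. This is a property of the colonies, so it affects arrays just as it does sequencing. Your two profiles may match because both strains are short of Flo11.

Spend the slides on a smooth strain that keeps FLO11 on. Construct two independent cis3Δ isolates, inspect their colonies, and check by RT-qPCR that most FLO11 expression remains. This deletion has had little testing across backgrounds, so be ready to try another structural gene.

Hybridize both isolates, two flo11Δ isolates and your point mutant against the same parental reference, keeping the dye swaps. Plot each deletion's log2 ratios against the point mutant's and examine how far the top responders move, since correlation alone can hide a difference in size.

Base the figure on the least perturbed of the equally smooth strains, showing genes that move comparably in all of them. Put genes shared only with flo11Δ in a separate panel, labeled as possible responses to reduced Flo11.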